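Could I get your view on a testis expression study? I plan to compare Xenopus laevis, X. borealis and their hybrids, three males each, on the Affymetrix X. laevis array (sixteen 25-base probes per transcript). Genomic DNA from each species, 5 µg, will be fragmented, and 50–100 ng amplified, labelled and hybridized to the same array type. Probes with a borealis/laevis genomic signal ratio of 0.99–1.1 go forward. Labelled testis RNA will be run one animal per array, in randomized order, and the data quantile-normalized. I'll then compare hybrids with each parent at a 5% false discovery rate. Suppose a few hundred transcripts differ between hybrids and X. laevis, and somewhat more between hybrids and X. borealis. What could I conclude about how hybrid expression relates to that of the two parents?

Let's follow a borealis DNA fragment. It is amplified unevenly, labelled, and left for hours among billions of bases of competing sequence. Its true partner probe is also collecting unrelated fragments, so much of that spot's signal is background. One mismatch may barely change the total, and noise or copy number differences can cancel the change. A ratio of 0.99–1.1 therefore admits mismatched probes by chance and says little about sequence identity.

Now we follow the labelled copy of a borealis transcript. It is far more abundant, so specific binding dominates its spot. If mismatched, it lets go more readily during hybridization and washing, and is undercounted at scanning. Would that happen often enough to matter? At a divergence of several percent, roughly half or more of 25-base probes would contain a mismatch, and a weak filter leaves many. Quantile normalization cannot repair these probe-specific losses.

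Suppose expression is identical in all animals, but a mismatch halves binding. We would read 1 in laevis, 0.5 in borealis and 0.75 in hybrids. Hybrids then differ 1.33-fold from laevis and 1.5-fold from borealis, giving your asymmetry with no biology behind it. False discovery control won't remove a reproducible bias.

So we couldn't conclude that hybrids resemble laevis more. Some differences will be real, but both lists will probably contain mismatch artefacts. We should retain only probes shown by sequence to be identical in both species and renormalize those, or use RNA sequencing mapped to both parents' sequences.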